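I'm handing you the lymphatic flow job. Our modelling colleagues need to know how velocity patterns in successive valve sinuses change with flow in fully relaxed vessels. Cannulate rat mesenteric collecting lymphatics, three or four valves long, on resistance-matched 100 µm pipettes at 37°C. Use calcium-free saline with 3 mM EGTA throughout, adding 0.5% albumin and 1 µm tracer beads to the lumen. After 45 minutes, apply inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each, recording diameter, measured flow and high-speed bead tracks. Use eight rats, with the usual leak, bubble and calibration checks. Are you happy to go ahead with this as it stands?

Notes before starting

Before I book rats, I want to know whether stepping from 3/3 to 5/1 changes anything besides flow. Distension is the obvious candidate, because sinus shape governs the velocity field. But each pair averages 3 cmH₂O, and with matched pipettes the midpoint should stay near that. Upstream sinuses will sit somewhat higher and downstream ones lower, although the pipettes will take a good share of the drop. That gradient belongs to any flowing vessel, and the recorded diameters let the modellers use the actual geometry.

Could shear alter tone between steps? In an active lymphatic it would, through endothelial signalling, and contractions would swamp the imposed flow. After 45 minutes without calcium and with 3 mM EGTA, there should be essentially no tone left to alter. Fully relaxed is what was requested, so losing the pumping costs nothing. Prolonged chelation can loosen endothelial junctions, but the pressure series lasts only six minutes, the wall should retain micron beads, and leak checks are already included.

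Then there are the valves. At 3/3 I expect no net flow and leaflets resting mostly open, which gives a baseline for drift and Brownian motion. The other two settings push forward, so nothing should force them shut. Any further opening with flow is part of the behaviour we want to capture. I don't have to infer flow from pressure across several valves either, since it is measured directly.

Will the beads report faithfully in slow sinus eddies? At 1 µm they have negligible inertia and should settle very little over a track, while albumin limits sticking. Viscous flow at this scale steadies far faster than two minutes, so each step leaves plenty of usable recording, and the high-speed imaging suits the faster jet between the leaflets.

I'm happy with it, and quite sure these measurements will give the modellers what they asked for. I'll reply yes and run the eight rats on the protocol as written.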